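A fly geneticist would naturally assume that moody-GAL4, a switch used to manipulate genes in certain surface glia, acts only there. I've been reading that in the young larval brain it also reaches many deeper glia, so effects ascribed to the surface cells could come from either. Evidently a tool's accepted label can omit whole populations that nobody checked.

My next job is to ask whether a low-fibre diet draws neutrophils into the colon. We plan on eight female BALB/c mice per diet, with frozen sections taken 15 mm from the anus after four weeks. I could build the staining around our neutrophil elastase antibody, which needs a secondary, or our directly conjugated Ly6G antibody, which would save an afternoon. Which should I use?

The quick route lets one label define a cell type outside the setting that made its name, which is how extra populations slip in. Ly6G would be my moody-GAL4, and colonocytes my deeper glia. I'd overcount neutrophils in both groups, and any dietary change in the lining could masquerade as a change in infiltration.

The flies couldn't have told me which cells to suspect, but it's known that distal mouse colonocytes express plenty of Ly6G at rest, and proximal ones hardly any. So I'll take elastase, adding E-cadherin and DAPI, and count only elastase-positive cells without the epithelial marker. I'll confirm lobed or ring-shaped nuclei in a subset, and check healthy mice on normal chow, which should score close to zero.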